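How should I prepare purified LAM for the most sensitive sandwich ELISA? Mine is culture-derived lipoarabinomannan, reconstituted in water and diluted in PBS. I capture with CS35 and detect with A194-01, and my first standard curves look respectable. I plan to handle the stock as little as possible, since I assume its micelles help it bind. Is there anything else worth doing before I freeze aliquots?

Yes, give a portion a mild alkaline treatment. The micelle argument is reasonable, but native LAM also carries esters, notably succinate, within the termini your antibodies recognize. Uncovering those sites is the likely reason deacylated LAM needs only around a tenth as much material to saturate this pair. Breaking up aggregates might contribute too.

Combine equal volumes of stock and 0.5 N NaOH. Two hours at 37 °C is a conventional starting point. Add equimolar acid, then desalt. Prepare a reference the same way using preneutralized reagents, and measure carbohydrate in both so that losses cannot distort the comparison.

Titrate them side by side until each has a baseline and plateau. The reference EC50 divided by the treated EC50 is your improvement. If nothing moves, check recovery and, if you can spare material, look for loss of the succinate proton NMR signals around 2.4–2.6 ppm.

Freeze some native stock as well. You will need it for coating polystyrene directly, or for antibodies requiring lipid or ester groups. CS35 capture works without the anchor.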